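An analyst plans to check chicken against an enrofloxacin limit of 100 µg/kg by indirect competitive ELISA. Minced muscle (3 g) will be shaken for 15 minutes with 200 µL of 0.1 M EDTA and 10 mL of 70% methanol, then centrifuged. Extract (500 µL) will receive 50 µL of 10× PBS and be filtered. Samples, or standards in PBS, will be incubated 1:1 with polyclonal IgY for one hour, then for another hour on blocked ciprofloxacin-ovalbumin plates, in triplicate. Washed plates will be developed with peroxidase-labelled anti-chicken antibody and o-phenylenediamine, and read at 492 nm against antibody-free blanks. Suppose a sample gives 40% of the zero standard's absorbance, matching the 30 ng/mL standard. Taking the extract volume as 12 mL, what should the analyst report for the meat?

Let's start with the arithmetic. We have 30 ng/mL × 1.1 × 12 mL ÷ 3 g, or 132 µg/kg. The 1:1 antibody step cancels because the standards share it. But this assumes that only the drug lowers absorbance.

Now we follow the methanol. It is roughly 58% in the extract, 53% after the PBS and 27% during both antibody incubations, while the standards contain none. Two hours in that much solvent is likely to weaken IgY binding, and in a competitive assay lost binding reads as drug. Antibody-free blanks cannot reveal this. The limit corresponds to about 23 ng/mL, so a modest signal loss could create the whole apparent exceedance, and a large loss could make clean meat look positive.

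Could EDTA inhibit the peroxidase? It is below 1 mM in the wells and is washed away before the enzyme arrives, so we can dismiss that.

The analyst should report no valid concentration yet, because 132 µg/kg is probably an overestimate. We should evaporate the methanol and reconstitute in buffer, or dilute roughly tenfold if sensitivity allows. Then we rerun against standards in identically treated drug-free muscle extract, with blank meat and a 100 µg/kg spike, confirming any exceedance by LC-MS/MS.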